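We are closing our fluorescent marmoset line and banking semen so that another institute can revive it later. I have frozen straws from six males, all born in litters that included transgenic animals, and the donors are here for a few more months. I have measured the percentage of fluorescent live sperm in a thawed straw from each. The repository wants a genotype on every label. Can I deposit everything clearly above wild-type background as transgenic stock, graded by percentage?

Label the straws only after PCR on each donor's sperm and blood-depleted fibroblasts. Take skin now, culture it, freeze and thaw the cells, and regrow them for five days or more. Run host-gene, positive and negative controls, and bank donors whose two samples both contain the transgene. Littermates share blood cells, and a non-carrier's sperm can look about one-third fluorescent while lacking detectable transgene DNA. How often this happens is unknown, as the evidence is minimal, but such straws would not be expected to revive your line. Drop the percentage grades, which do not measure transmission.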